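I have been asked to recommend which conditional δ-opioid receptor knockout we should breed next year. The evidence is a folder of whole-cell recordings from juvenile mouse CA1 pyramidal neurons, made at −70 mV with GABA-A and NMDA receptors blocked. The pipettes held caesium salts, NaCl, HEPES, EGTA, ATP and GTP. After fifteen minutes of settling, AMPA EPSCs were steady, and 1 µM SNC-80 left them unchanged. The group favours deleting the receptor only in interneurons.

Ordinarily I would read no effect under GABA-A blockade as evidence for interneurons, but this internal could have erased a direct effect. It lacks spermine. Dialysis removes the polyamines that restrain calcium-permeable AMPA receptors, even at −70 mV, so EPSCs can more than double while the cell settles. δ agonists and tianeptine apparently enhance currents by relieving that same block, and would have nothing left to relieve.

Before choosing a mouse, I need new recordings. I will interleave cells with and without 100 µM pipette spermine, keep both blockers, and record from break-in. Mean amplitude at 10–15 minutes divided by that of the first 30 seconds should be near one with spermine. Then I will apply SNC-80 and measure 10–20 minutes later. Enhancement only with spermine would argue for a pyramidal-cell knockout too.

Findings vary between labs, so our own comparison must decide this. If the project extends to µ agonists, whose direct action is disputed even with native polyamines intact, I will add field recordings with and without GABA-A blockade.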